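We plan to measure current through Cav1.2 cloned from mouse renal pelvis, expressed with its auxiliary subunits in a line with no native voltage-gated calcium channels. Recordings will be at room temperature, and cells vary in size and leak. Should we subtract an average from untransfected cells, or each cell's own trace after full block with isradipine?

Defining a component by what one drug removes can mislead, because related contributors may disappear with it. In intact pelvis, 1 µM isradipine abolishes detectable waves while nicardipine spares them. Isradipine may be blocking T-type channels too, or nicardipine may be missing Cav1.3, so that tissue calls for comparing drugs and doses.

Both explanations require another calcium channel, and your cells contain only Cav1.2. Use the isradipine subtraction, which also accommodates each cell's own leak. Record a stable baseline, apply the drug until block is complete, repeat the same voltage steps, and divide the difference current by cell capacitance.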